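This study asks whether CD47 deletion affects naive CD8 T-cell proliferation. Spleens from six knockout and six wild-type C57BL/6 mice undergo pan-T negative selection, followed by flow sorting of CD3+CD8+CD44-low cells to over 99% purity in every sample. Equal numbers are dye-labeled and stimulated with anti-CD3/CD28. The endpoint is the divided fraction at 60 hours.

Unequal NK carryover is a concern when the product of CD49b, CD11b and B220 depletion goes straight into culture, because immature NK cells escape, are commoner in CD47-deficient spleens and divide alongside T cells. Here the subsequent sort requires CD3 and CD8, which excludes those cells from both groups.

The standard analysis therefore applies. We will gate live singlets, set the undivided boundary from unstimulated wells and average replicate wells for each mouse. Genotypes will be compared by Welch's t-test, and the difference will be reported with its 95% confidence interval.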